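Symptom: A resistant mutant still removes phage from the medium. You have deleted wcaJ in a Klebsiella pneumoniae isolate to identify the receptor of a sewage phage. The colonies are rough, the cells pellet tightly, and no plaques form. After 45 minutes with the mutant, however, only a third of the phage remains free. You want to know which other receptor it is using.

There may be no other receptor. Rough, resistant mutants, including ΔwcaJ, can retain large polysaccharide and bind most phage within an hour, while lookalikes bind almost none. Extract polysaccharide from equal cell numbers of the parent and at least two different capsule mutants, run 12% SDS-PAGE, and stain with alcian blue. Measure adsorption at 10 and 60 minutes at matched densities. If binding climbs only where large polymer remains, suspect that polymer. If it persists without polymer, pursue another receptor. Results vary between laboratories, so check your own strains.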